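Between the two tubulin bands on a blot of cells making the enzyme TTLL11 lies a third, unidentified protein. The enzyme attaches glutamate chains to it too, so an antibody against those chains detects it. Mistaking it for tubulin makes defective enzyme variants seem competent, until tubulin-specific antibodies show which band is which.

A mass spectrometer can invite the same confusion. Beer brewed from infected malt contains a compound with the formula, and hence the mass, of coumaroylserotonin, a known plant product. Only closer examination shows that its atoms are differently arranged. Both impostors borrow an identity by appearing where something familiar is expected.

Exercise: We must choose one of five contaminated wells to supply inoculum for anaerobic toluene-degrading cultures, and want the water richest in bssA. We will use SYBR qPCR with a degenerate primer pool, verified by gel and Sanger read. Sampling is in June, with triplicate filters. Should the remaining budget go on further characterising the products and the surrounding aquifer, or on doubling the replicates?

Solution: The ranking depends on a total whose components have hardly been distinguished. Whatever shares the measured property enters that total, however often it is measured. Unrelated amplicons bind dye as the third protein binds antibody, and match in length as the beer compound matches in mass. Because communities differ, the extra signal may differ among wells, and more replicates could simply make us surer of the wrong choice.

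Take the first option. A convincing band and read are compatible with inflated counts, and with a product whose distinct sequences mostly cannot be assigned to bssA. Deep-sequence products from all five candidates and from uncontaminated wells on site. Group reads at about 97% identity, search a general database, and check candidates in a tree with verified references and pyruvate formate lyase as an outgroup. Weight counts by their target read fractions to test the ranking, and favour a well that remains high and clearly above background.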